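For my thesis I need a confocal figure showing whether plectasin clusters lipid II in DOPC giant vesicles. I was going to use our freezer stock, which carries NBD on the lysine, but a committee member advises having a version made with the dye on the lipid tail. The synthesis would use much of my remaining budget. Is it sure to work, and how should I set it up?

Yes, plectasin clusters do show up with the dye on the tail. With your freezer stock you would see no clusters, and your figure would argue against assembly that really occurs. That difference is known from practice, although its cause is unsettled. What you cannot assume is that the tail probe behaves exactly like native lipid II, so reserve some money for a measurement without dye.

Ask for NBD at the far end of the isoprenyl chain. Grow your DOPC vesicles with 0.4 mol% of it, treat one portion with 1 µM plectasin, and leave another untreated. Image both with the same settings, looking for patches that depend on the peptide.

For the companion panel, book time on an atomic force microscope. Examine plectasin on membranes containing 1% unlabelled lipid II and on membranes lacking it. This establishes whether the peptide itself assembles, whereas the fluorescence only follows the lipid. Go ahead with the synthesis, and present the two measurements together.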